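The stain SiR-actin is meant to show the shape of living cells. In HeLa cells it can itself raise blisters on the membrane, probably by stabilising actin filaments, even while division timing looks normal. A weaker-binding stain disturbs the cells less.

Anaesthesia is meant to hold a mouse still for recording. Yet urethane, for unknown reasons, slows the spontaneous rhythm of a degenerating retina, so filters designed from those recordings are mistuned. In both cases, the means of observing alters what is observed.

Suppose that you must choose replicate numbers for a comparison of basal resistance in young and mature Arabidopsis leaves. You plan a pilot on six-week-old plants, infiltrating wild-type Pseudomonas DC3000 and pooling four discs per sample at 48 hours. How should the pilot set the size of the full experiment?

The pilot also relies on an agent that acts on its subject, and later decisions inherit any distortion.

| Agent | Acts on | Error carried forward |
|---|---|---|
| SiR-actin | Cell outline | Wrong shape |
| Urethane | Retinal rhythm | Mistuned filter |
| DC3000 | Leaf defence | Underestimated age effect |

A pilot difference near zero would suggest enormous replication, or abandoning a real effect.

Wild-type DC3000 can grow equally at both ages even though young leaves support more of a coronatine-deficient mutant, probably because coronatine suppresses salicylic acid defences. Findings vary between labs, so make the pilot a check. Infiltrate both strains at OD600 0.0002, confirm matching day-zero counts, and begin with eight samples per age and strain. Use the mutant's young-minus-mature difference in log counts, and its variability, to set replication. Keep both strains in three independent experiments, and test the age × strain interaction.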